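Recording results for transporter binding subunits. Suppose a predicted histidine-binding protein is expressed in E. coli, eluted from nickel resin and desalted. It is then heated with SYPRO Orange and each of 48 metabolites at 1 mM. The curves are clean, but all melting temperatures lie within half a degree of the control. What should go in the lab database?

1. Enter "pending". Tight binders of common metabolites can screen flat, yet shift by about 10 °C after exhaustive dialysis. The evidence is thin, coming mainly from one arginine-binding protein.
2. Dialyse four consecutive times with strong agitation, because host ligand or an interfering contaminant may remain. Do this even though excess ligand should theoretically stabilise an occupied protein.
3. Repeat all 48 metabolites, since the first plate may have missed the ligand.
4. Confirm shifts above about 2 °C by calorimetry. If none appear, record "unassigned" and widen the panel.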